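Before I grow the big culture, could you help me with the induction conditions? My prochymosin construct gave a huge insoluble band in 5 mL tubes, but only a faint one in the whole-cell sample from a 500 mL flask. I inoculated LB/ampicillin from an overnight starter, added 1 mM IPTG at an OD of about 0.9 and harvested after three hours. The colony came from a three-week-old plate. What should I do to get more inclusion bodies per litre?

I would start with a fresh transformation and tighter selection, because plasmid loss is the likeliest cause. Beta-lactamase from an overnight starter quickly destroys ampicillin, letting nonproducing cells take over, and an old plate makes that worse. Poor aeration is the next suspect, especially with a fairly late induction.

For the next run:

- Use a fresh colony and 100 µg/mL carbenicillin, or fresh ampicillin if that is all you have. Add 0.5 to 1% glucose to the plate and starter to suppress leaky expression.
- Grow the starter only to an OD600 of about 0.5, pellet it and resuspend in fresh medium to remove the beta-lactamase. Inoculate at 1:100.
- Fill baffled flasks to no more than a fifth of their volume and shake at 200 to 250 rpm.
- Induce at OD600 0.5 to 0.6 with 1 mM IPTG and harvest after four hours. Stay at 37 °C, which favours inclusion bodies.

Try this in one flask first. At induction, move 5 mL into a tube and induce it alongside, then load whole-cell samples matched by OD, including an uninduced control. A strong band from the tube alone points to aeration, while two faint bands point to the cells. Also plate diluted cells just before induction, with and without antibiotic. Far fewer colonies on the antibiotic confirms plasmid loss.

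Once the band is back, switch to Terrific Broth for more per litre, inducing at OD600 1.5 to 2 for four to six hours. It often gives several times the biomass of LB. Overnight autoinduction is a convenient alternative for a T7 construct in BL21(DE3), provided the plasmid is stable. If loss persists, move the insert to a kanamycin vector.

It is worth screening three or four fresh colonies and freezing an uninduced, log-phase glycerol stock of the best, so every big culture starts from a proven producer.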